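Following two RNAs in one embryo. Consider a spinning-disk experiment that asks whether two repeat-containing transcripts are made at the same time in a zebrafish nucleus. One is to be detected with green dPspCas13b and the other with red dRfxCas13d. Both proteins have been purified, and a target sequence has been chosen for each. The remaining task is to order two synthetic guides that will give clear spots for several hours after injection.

A single modification pattern for both guides is convenient but unsuitable, because the guides have opposite layouts. Each protein recognizes its own direct repeat, which should remain native. Added chemistry belongs at the exposed end of the spacer.

For PspCas13b, the layout is 5′-spacer-repeat-3′, so place 2′-O-methyl phosphorothioate on the first three nucleotides. For RfxCas13d, it is 5′-repeat-spacer-3′, so place it on the last three. These changes generally improve spot contrast. The proteins already provide both colors, but any guide dye should follow the same placement rule and be spectrally distinct.

A misplaced group can be costly. Cy3 at the PspCas13b repeat terminus can prevent labeling entirely, making an active gene seem silent. Other repeat modifications are poorly characterized and need their own tests.

Assemble each complex separately and validate it against unmodified and non-targeting guides and single-molecule FISH before combining them. Titrate separately as well, since additional dPspCas13b tends to increase background whereas additional dRfxCas13d can help. Count nuclear puncta in the protein channels, omitting nucleolar aggregates.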